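Does rejection by a quality filter show that something was no good? In long-read genome analysis, a default filter can remove a true large deletion because read depth over it is not low enough, possibly through uneven coverage. Relaxing the filter can restore the call and change the reported genotype.

In metabolite mass spectrometry, an intensity threshold can erase the weak companion ions from which a molecule's mass is inferred. They reappear when it is switched off. In each field, the filter's errors fall on one kind of valid signal, which nobody then inspects.

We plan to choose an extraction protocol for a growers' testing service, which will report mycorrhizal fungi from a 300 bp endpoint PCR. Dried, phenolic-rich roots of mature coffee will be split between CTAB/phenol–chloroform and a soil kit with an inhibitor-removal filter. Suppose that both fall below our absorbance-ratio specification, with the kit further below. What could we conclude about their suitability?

This specification also passes judgement ahead of any independent test. It matches the depth and intensity filters, and the valid signal at risk is amplifiable DNA mixed with ultraviolet-absorbing material. We could conclude that both extracts are impure, but rejecting both, or preferring CTAB, could discard a working protocol. Unlike a software setting, the ratio cannot simply be loosened, because it may rank the methods backwards.

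Although the evidence is narrow, coffee-root kit extracts can give the band at A260/280 near 1.1 and A260/230 near 0.3, while CTAB extracts scoring slightly higher can give none. Decide as follows.

1. Keep all extracts, and include roots known to be colonised.
2. Dilute to a nominal 20 ng/µL, even though readings probably overstate the DNA.
3. Run 2 µL in 25 µL with 1 µM each of AMV4.5NF and AMDGR, alongside a no-template control.
4. Adopt the method that consistently gives the 300 bp band with that control blank, expecting it to be the kit.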